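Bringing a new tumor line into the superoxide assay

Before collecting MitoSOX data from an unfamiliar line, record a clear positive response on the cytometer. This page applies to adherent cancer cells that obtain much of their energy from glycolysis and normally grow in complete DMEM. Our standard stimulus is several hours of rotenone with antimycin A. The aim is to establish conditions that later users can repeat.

1. Plan to deliver the inhibitors in glucose-free medium. In growth medium even high doses may barely move fluorescence, and starvation by itself does little. The large increase comes from combining them.
2. Set up vehicle and inhibitor wells both with and without glucose. Other groups have had mixed results, so establish whether this line needs withdrawal.
3. Make the glucose-free DMEM with normal glutamine and cystine. Choose dialyzed serum, because ordinary serum carries glucose.
4. Rinse the cells twice with warm PBS to clear leftover sugar, then add the assigned media.
5. Dose with 0.5 µM rotenone and 100 µM antimycin A. This antimycin dose is high, so also test 1–10 µM and adopt the lowest that works.
6. Allow 4–6 hours. Lines rich in SLC7A11 may need less, since glucose withdrawal can kill them within that period.
7. Apply 5 µM MitoSOX for 30 minutes in glucose-free buffer, which rules out standard HBSS. Wash and acquire promptly.
8. Compare medians after excluding dead cells with a compatible viability dye, because death does not demonstrate superoxide production.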